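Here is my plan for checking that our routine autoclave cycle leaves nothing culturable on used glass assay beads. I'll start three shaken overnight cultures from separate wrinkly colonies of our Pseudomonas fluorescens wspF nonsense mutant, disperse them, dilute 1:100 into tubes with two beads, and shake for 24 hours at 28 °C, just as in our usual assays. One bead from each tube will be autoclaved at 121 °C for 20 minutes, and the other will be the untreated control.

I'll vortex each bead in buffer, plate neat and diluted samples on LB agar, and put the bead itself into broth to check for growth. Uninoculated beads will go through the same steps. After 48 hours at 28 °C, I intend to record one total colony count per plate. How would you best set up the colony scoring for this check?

Any colony from an autoclaved bead would count against the cycle, whatever it looked like, so the scoring mainly has to separate growth from no growth. A wspF population can produce smooth variants during shaken culture, and you may see some among the wrinkly colonies on your untreated plates. That would matter in an assay of biofilm fitness. Here both forms are non-sporing cells with no realistic prospect of surviving 20 minutes of steam at 121 °C, and tallying them separately would not change your verdict.

The mutant's cellulose matrix does make cells clump and cling to glass, so vortexing will probably give an underestimate of the starting load. Could it also hide a survivor? It could keep one off the plates, but the bead itself goes into broth, where an attached cell can still grow. The neat plating samples what comes off, while the dilutions should give you countable controls.

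A false negative from the recovery conditions is also unlikely. The untreated bead meets the same buffer, agar and broth, so anything in them that seriously suppressed growth would show there. Heat-injured cells can recover more slowly than healthy ones, but this exposure is so far beyond what kills P. fluorescens that 48 hours at 28 °C is reasonable. In the other direction, your uninoculated beads will help you recognize contamination introduced during handling.

I would confidently expect heavy growth from the untreated beads and none from the autoclaved beads or blanks. That would support the claim that nothing culturable was recovered from beads used in this assay, which is the question you set out to answer.

Keep the single total count per plate, including every colony regardless of shape. Write it beside the dilution and plated volume, enter empty plates as zero and crowded ones as too numerous to count, and record each broth as growth or no growth. Your scoring needs nothing more elaborate.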